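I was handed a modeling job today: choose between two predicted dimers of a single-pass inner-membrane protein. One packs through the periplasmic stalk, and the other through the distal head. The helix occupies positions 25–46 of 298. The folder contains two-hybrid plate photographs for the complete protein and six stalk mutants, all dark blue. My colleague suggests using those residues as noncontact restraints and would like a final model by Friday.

Those restraints would decide the answer, so I need to know whether these plates could have revealed a broken stalk contact. Every fusion still has its anchor. That can preserve a strong signal despite weakened binding, whether through crowding in the membrane or bridging by resident proteins. I could end up rejecting the correct dimer.

I'll ask for new clones first, with T18 or T25 followed by positions 45–298. That discards the tail and nearly the entire helix while keeping all of the stalk. I want the products in the cytoplasm, so no signal peptide goes in. Each mutation belongs on both plasmids.

Before ordering, I must check that folding needs no periplasmic disulfide or cofactor and that the helix isn't driving association. Then the unmutated fragment has to be convincingly blue beside empty vectors. Any pale mutant gets a blot to exclude degradation.

Stable mutants that fade would favor the stalk model, whatever the old photographs show. This approach hasn't been widely validated, so I'd also want in-cell crosslinking of the complete protein. Until then, both models stay open.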